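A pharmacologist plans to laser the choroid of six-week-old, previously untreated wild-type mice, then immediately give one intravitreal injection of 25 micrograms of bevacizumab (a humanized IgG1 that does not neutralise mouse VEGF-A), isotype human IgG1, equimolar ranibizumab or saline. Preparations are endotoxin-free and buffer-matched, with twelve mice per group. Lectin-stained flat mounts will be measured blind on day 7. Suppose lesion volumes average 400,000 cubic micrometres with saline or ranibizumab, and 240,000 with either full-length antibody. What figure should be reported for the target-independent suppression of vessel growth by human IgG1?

I'll start with what the laser assay relies on. It is a rodent wound-healing model, driven by the animal's own VEGF and recruited macrophages, and reading it as a test of target blockade assumes that the drug binds the mouse target while the rest of the molecule is inert. Bevacizumab does not neutralise mouse VEGF-A, and human IgG1 can engage mouse Fc receptors. That would spoil a test of VEGF blockade, but here the target-independent effect is the very thing being measured. The matching isotype result and inactive Fc-free ranibizumab fit it well, while endotoxin and buffer are already controlled.

Could a mouse response against the human protein be doing the work? It would have to arise early enough to remove 40% of the lesion by day 7. These mice are previously untreated, so induced antibodies would only be emerging at roughly five to seven days, after much of the growth has occurred, and the eye tends to dampen such responses. Ranibizumab is also foreign and does nothing, although its smaller size and faster clearance make that an imperfect check. I think this is an unlikely explanation, with the injected antibody acting from the first day.

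I also wonder about the stain, which relies on lectin marking vessels although it can label macrophages and microglia too. For those cells to explain the difference, their loss would have to account for two fifths of the whole stained volume. I wouldn't expect that in a conventionally outlined neovascular lesion.

So I would report a 40% suppression, calculated as (400,000 − 240,000)/400,000, or 160,000 cubic micrometres less lesion volume than with saline, at day 7 after 25 micrograms of human IgG1 in mice. The pattern points to an Fc-dependent effect, and the isotype result is evidence for that effect, so it should not be subtracted as background.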